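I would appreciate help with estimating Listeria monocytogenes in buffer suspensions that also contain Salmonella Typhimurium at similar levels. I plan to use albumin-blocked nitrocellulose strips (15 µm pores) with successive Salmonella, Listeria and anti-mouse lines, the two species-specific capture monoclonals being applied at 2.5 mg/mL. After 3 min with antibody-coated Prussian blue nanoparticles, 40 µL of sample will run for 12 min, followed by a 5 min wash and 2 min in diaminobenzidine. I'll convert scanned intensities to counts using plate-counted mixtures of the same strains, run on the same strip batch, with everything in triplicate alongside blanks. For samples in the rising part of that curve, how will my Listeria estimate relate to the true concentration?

The Listeria line works as a sandwich assay. Cells coated with nanoparticles are held by the capture antibody, and the peroxidase-like activity of Prussian blue then deposits oxidised diaminobenzidine, assuming your substrate contains the usual peroxide. With fixed volumes and timings, intensity rises with cell number until the line begins to saturate. Pores of 15 µm are large enough for single cells of either species to travel through.

The main thing to consider is that the sample crosses the Salmonella line first. Material captured there could slow the flow or trap some Listeria, and Salmonella could take up some of the label. These effects would tend to weaken the Listeria line, giving an underestimate if you read it against Listeria-only standards. Your standards, however, are mixtures of the same strains, run on the same strip batch. Provided they reflect the roughly equal proportions in your samples, they suffer the same losses, which are therefore built into the curve. A meaningful bias would require samples with a very different Salmonella load from the corresponding standards, and that isn't what you describe.

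Incomplete capture and the gain from the diaminobenzidine step are absorbed by the calibration in the same way, while the blanks establish the background. Staying on the rising part of the curve means that each intensity corresponds to one concentration, with the best precision where the slope is steep. Because the standards are plate-counted, the result will be in CFU equivalents, which is appropriate for suspensions prepared in the same way.

Your estimate should therefore match the true Listeria concentration within the scatter of the strips and plate counts, with no appreciable systematic bias from the Salmonella. Report it in CFU/mL, with an interval based on the triplicates and the calibration fit.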